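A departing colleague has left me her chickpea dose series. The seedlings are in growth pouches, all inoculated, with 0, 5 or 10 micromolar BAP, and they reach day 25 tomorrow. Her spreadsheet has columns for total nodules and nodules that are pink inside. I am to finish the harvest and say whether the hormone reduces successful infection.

That pink column cannot answer the question. By this age, BAP-induced chickpea pseudonodules can have pink centres, and even peripheral bundles, without rhizobia. Counting them could hide a real decline.

I will section randomly chosen structures from every plant, however pink, and stain with 0.05% toluidine blue at pH 4.4. Only those with large central cells filled with dark purple count as infected. Each plant's total times its infected fraction gives my estimate. The evidence on colour is slim, so I will also raise uninoculated BAP plants for comparison.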